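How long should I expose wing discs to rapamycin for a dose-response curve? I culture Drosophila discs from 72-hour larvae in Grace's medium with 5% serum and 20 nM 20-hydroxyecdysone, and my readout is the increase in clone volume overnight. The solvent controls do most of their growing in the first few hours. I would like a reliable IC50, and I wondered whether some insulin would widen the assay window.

Add adenosine deaminase at about 8.3 ng/ml from dissection, and test that before trying insulin. It clears extracellular adenosine, which can suppress fly cell proliferation. Your medium was designed mainly for older discs, and if it stalls your young controls, it compresses the drug response and may distort the IC50. The evidence is only qualitative, so first compare late volume growth and mitoses in siblings given enzyme or vehicle. If growth lasts longer, include the enzyme at every rapamycin dose and choose an exposure over which controls grow steadily.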